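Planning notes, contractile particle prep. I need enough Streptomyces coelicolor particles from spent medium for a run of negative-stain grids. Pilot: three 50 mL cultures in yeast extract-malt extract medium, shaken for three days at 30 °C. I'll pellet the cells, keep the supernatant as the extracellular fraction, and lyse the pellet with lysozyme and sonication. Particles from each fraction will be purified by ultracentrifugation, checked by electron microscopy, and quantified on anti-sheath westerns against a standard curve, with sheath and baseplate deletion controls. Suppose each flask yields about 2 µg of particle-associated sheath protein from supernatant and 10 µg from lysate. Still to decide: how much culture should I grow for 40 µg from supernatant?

The relevant yield is 2 µg per 50 mL of culture, or 40 µg per litre. The 10 µg in the lysate belongs to a separate fraction and does not count towards this target.

Could the supernatant particles simply have spilled from lysed cells? They could, since some hyphae die in a three-day Streptomyces culture, and the supernatant holds about a sixth of the recovered sheath. That would matter if I were claiming active secretion. Here I only need particles from spent medium to put on grids, and the pilot measures how much I recover after purification, however it got there. The electron microscopy already checks that the material is usable. The release route therefore does not change the volume required.

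Dividing 40 µg by 2 µg per flask gives 20 flasks. I'll keep the same flask size, fill volume, medium, shaking and harvest time, because aeration and mycelial clumping change in larger vessels and could shift the yield. I'll also keep the purification comparable, so that the pilot recovery still applies. Since 20 flasks only just meets the target on average, an extra 20% or so is a reasonable allowance for variation and handling losses.

I need about 1 L of culture, as 20 flasks of 50 mL, for 40 µg of particle-associated sheath protein. Growing 24 flasks, or 1.2 L, should give roughly 48 µg and a comfortable margin.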